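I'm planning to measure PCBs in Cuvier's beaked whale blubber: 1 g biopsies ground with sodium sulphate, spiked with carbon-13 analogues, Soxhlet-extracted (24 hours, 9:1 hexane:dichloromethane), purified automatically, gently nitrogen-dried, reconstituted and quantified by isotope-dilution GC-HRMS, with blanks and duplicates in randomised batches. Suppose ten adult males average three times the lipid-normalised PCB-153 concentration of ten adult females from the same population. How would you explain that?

A threefold gap is large, so could extraction or clean-up losses create it? The carbon-13 analogues go in before extraction, so losses during purification and drying affect labelled and native PCB-153 alike and cancel in the ratio. The spike cannot correct for PCB left inside the tissue, but a 24-hour Soxhlet extraction of ground blubber leaves little behind, and clean-up with high-resolution detection deals with lipid interference. With randomised batches, any remaining error should be small and shared by both sexes.

That leaves biology. PCB-153 is very fat-soluble and barely metabolised by whales, so males keep accumulating it from their prey throughout life. Females do the same until they breed, then pass some across the placenta and much more into their fat-rich milk, with the first calf usually receiving the largest dose. Age and diet may add scatter, and a female that has never calved may resemble a male.

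The most likely explanation is maternal offloading: the females have transferred much of their PCB burden to their calves, while the males have retained theirs.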